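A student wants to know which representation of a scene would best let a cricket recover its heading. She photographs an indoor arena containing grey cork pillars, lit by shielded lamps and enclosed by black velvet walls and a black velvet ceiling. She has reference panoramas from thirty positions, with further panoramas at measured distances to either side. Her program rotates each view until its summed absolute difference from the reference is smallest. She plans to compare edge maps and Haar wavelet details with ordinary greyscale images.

The usual approach takes raw greyscale as the baseline, and under a bright sky this flatters its competitors. Large differences between sky and vegetation probably dominate the sum, so the match follows nearby silhouettes, which shift most when the camera moves. Edges and wavelet details turn uniform sky into zeros automatically. In such scenes, they deserve credit only if they beat pixels whose sky has also been set to zero.

Here, however, everything above and behind the pillars is black velvet. That region is already close to zero, so masking it would change almost nothing. Raw greyscale is a fair baseline, and the student should proceed as planned.

She should test each representation at 0.5, 1, 2 and 4°/px, count heading errors above 22.5° as failures, and report the sideways distance at which 10% of positions fail. She should then check other error thresholds and repeat with an obstruction and with 5° and 10° of pitch and roll. An encoding that beats greyscale can be credited with an advantage in this arena, under the conditions tested.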